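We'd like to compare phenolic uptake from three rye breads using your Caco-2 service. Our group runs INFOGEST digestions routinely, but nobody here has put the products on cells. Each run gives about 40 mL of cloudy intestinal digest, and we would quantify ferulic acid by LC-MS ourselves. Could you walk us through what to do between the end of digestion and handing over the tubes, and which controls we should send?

The main job is making the digest tolerable to cells, since proteases and bile damage monolayers. Confirm our volume and inhibitor requirements first, but I would do this:

1. Chill immediately and inhibit proteases, typically with 5 mM Pefabloc. Heating is an alternative but can alter phenolics.
2. Centrifuge at about 10,000 g for 30 minutes at 4 °C.
3. Spin the supernatant through a 3 kDa membrane at 4,000 g for 60 minutes at 4 °C. A 10 kDa filtrate can leave monolayers leaky despite normal viability, inflating apparent uptake.
4. Filter at 0.22 µm, checking ferulic acid recovery across both filters.
5. Record pH and osmolality, then freeze undiluted 2 mL aliquots at −80 °C, protected from light.

Send three independent digests per bread on dry ice, plus identically processed food-free blanks, with and without a ferulic acid spike. Include spare for a pilot at 1:5 to 1:20, with 1:10 the likely choice. The benefit of 3 kDa varies between labs, so ask us to confirm that barrier resistance (TEER) and viability both reach 80% of control.

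Measure free ferulic acid beforehand, because most in rye stays bound and dilution may challenge your detection limit.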